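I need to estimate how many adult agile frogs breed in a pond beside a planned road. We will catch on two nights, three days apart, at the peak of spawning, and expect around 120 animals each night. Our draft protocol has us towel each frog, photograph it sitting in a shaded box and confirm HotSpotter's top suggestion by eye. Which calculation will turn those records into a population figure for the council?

Your estimate depends on recognising recaptures, so change the photography first. Missing a fifth of them would inflate it by about a quarter. Sitting frogs conceal leg markings, and even towelled, shaded skin casts shadows that can push the right match down the list.

Rinse each frog, then have a partner hold it by the ankles, back upwards, briefly under clean, amphibian-safe water in a plain basin. The legs should be drawn gently back, without twisting, full straightening or covered markings. Water suppresses shadows and glare, and holding makes the pose repeatable. Shoot squarely through still, shaded water without flash, and match whole animals oriented alike.

Outdoor performance is unconfirmed, so check where verified recaptures rank in your complete database and inspect enough candidates to recover them.

Then calculate N = (M + 1)(C + 1)/(R + 1) − 1, where M and C count the individuals caught on each night and R counts those caught on both. This assumes equal catchability and no arrivals or departures, so treat the sexes separately.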